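Yeast that fail to grow on guanidine at room temperature might seem to need Hsp104, the protein-handling chaperone that it inhibits. Yet Hsp104 is dispensable for growth. The customary dose has a separate toxicity in the cool, possibly involving sterol synthesis.

Macrophages that keep swallowing protein-coated nanoparticles despite fucoidan, a scavenger receptor blocker, might seem not to use those receptors. Yet in serum-free culture, saturating fucoidan boosts uptake of bare polymer particles, for unknown reasons, and such a boost can conceal a blockade.

In both cases, a reagent's second action is entered in its target's account, inflating or shrinking the total.

**Exercise**

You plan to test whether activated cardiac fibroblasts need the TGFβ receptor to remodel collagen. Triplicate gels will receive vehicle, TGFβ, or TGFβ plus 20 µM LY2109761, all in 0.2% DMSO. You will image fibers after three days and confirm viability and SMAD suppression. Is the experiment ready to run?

**Solution**

The inference rests on one concentration of one reagent, so any second action will be charged to the receptor. Remodeling corresponds to colony growth or particle uptake. If the drug stimulates it, as fucoidan stimulates uptake, a necessary receptor will appear dispensable.

That happens in dermal fibroblasts, and should be suspected in cardiac ones. LY2109761 inhibits remodeling around 2 µM, but 20 µM induces it unaided, probably through an off-target effect on MEK–ERK. Unlike guanidine's toxicity, this leaves cells healthy, and SMAD remains off.

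Revise the plan to include threefold doses from 0.25 to 20 µM, each also without TGFβ. Calculate inhibition as (T − D)/(T − C), where T is remodeling with TGFβ, D with TGFβ plus drug, and C with vehicle. Inspect every point for a rebound before fitting, and reject doses that stimulate remodeling alone.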